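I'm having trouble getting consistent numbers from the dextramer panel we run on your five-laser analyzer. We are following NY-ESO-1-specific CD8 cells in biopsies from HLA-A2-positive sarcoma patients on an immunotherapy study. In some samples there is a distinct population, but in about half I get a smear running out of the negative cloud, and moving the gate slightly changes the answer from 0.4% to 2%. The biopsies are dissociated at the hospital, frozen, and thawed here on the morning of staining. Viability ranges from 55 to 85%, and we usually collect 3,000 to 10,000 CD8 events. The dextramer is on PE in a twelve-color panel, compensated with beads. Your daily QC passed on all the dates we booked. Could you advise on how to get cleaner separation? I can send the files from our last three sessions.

The likeliest cause is dextramer sticking to dead and dying cells, followed by spillover spreading into PE. Please send the files with their compensation controls and viabilities. If the smear tracks with poor viability, that points to the samples.

I would make these changes in order:

1. Thaw with DNase, rest the cells for one to two hours, and use Fc block. Gate on live CD3+ CD8+ singlets, excluding CD14 and CD19.
2. Run a full panel without dextramer. A smear there means spreading, compensation error or autofluorescence. Check compensation on single-stained cells, and move bright markers off dyes that spill into PE.
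3. Spin the dextramer to remove aggregates, titrate it, and stain for 10 minutes at room temperature before adding antibodies. Pretreating with 50 nM dasatinib for 30 minutes at 37°C helps with cells that have downregulated their TCR.
4. Set gates by a fixed rule using an irrelevant HLA-A2 dextramer. Practice on donor PBMCs spiked with NY-ESO-1-specific cells, and include an aliquot in every session.
5. Acquire the whole sample. At 3,000 CD8 events, 0.4% is only 12 cells, so report counts and set a minimum, such as 20 positives and clearly above control.

If the smear persists, use the same dextramer in both PE and APC and count only double positives. I would report existing samples without a defensible gate as indeterminate.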